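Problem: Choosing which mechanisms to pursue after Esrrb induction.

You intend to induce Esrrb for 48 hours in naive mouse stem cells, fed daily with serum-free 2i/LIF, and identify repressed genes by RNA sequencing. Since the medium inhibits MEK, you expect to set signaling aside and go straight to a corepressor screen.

Action: Test MEK dependence first. In E14Tg2a cells, CHIR99021 boosts phospho-ERK, which resurfaces about eight hours into serum-free 2i/LIF. Nanog autorepression persists in 2i, although PD0325901 alone abolishes it. That persistence may reflect renewed ERK activity or CHIR99021 acting through β-catenin.

Compare induced and uninduced cells within serum/LIF and within serum/LIF plus 1 µM PD0325901, after two passages of adaptation. Experience varies by lab, so blot phospho-ERK in each medium 2 and 24 hours after feeding. Set ERK aside only for genes still repressed under continuous suppression.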